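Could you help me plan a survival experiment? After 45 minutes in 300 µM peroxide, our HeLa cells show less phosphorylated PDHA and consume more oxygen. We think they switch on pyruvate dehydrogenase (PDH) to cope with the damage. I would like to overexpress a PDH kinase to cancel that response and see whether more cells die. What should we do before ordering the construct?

First confirm that there is any activation to cancel. Your enzyme is probably already inhibited, because reversible oxidation at three DLAT cysteines can suppress PDH even as PDHA loses phosphate. Burning glutamine could explain the oxygen result.

1. Repeat the exposure and prepare mitochondria in reductant-free buffer containing phosphatase inhibitors.
2. Compare protein-normalized PDH activity with that of untreated cells. Published findings are mixed, so this check is essential.
3. Remeasure respiration under glutaminase inhibition, expecting peroxide now to lower it.

If activity drops, redesign the survival experiment around preventing DLAT oxidation.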